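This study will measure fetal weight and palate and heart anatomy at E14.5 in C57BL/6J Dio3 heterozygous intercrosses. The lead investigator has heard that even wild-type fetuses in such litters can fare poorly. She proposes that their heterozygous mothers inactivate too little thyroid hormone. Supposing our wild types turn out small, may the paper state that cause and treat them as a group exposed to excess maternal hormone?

The paper may offer that cause as a hypothesis, but may not state it as a finding or name a group after it. The effect itself is real. At this age, all genotypes in the intercross weigh similarly little, and some wild types have palate or heart defects. Maternal Dio3 deficiency could be responsible, but so could deficient neighboring fetuses or differences in breeder background.

Because sibling comparisons conceal a shared deficit, we will run wild-type × wild-type matings in parallel. Breeders will be the heterozygotes' wild-type siblings, matched for age and parity, and mating windows will be short. Their offspring will form a fourth group, never pooled with intercross wild types. We will compare litter means between crosses, compare genotypes within litters, and score defects in all four groups.

If the wild-type groups differ, we will present both baselines. Any attribution to the mother or to hormone exposure will await hormone measurements and reciprocal crosses, with the heterozygote as dam in one and sire in the other. For this paper, the group will be called "wild types from heterozygous parents."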